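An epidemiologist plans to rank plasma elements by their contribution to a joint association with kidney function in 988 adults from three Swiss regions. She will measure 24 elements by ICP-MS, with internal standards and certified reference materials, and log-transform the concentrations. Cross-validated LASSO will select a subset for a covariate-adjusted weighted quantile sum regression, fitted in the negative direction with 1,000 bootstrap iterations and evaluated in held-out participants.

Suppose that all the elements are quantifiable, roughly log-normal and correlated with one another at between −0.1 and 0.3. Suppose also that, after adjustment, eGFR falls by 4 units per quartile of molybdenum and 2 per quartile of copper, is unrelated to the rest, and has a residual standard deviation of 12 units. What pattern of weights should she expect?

The weights divide a joint effect among the elements and sum to one. The true joint slope is 4 + 2 = 6 eGFR units per quartile, so the ideal weights are 0.67 for molybdenum and 0.33 for copper. Both effects are negative, matching the direction fitted.

Correlation could blur those shares if elements were able to stand in for one another, which becomes serious at around 0.7 or above. Here no pair shares more than 9% of its variance. Even with all 24 correlated at 0.3, variances would be inflated only about 1.4-fold and standard errors by under 20%, too little to disturb the ranking.

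Splitting the sample could also leave too little signal. Quartile scores have a standard deviation of about 1.12, so with roughly 400 people in training, each slope has a standard error near 12/(1.12 × 20), or 0.54, rising to perhaps 0.6 with correlation. Molybdenum stands about seven standard errors from zero and copper between three and four. Their difference is about two and a half times its own standard error, so reversal is unlikely. LASSO should retain both, and the held-out participants give ample power to confirm the index.

Some weight will leak to irrelevant elements, because cross-validated LASSO usually admits a few and weights cannot be negative. If several each acquire a chance slope of 0.2 to 0.5, they total roughly one or two units against six of real signal. Bootstrapping smooths this leakage without eliminating it.

She should expect molybdenum clearly first, at roughly 0.5 to 0.65, and copper second, at roughly 0.25 to 0.35, in a ratio near two to one. Any other retained elements should carry a few hundredths each, in no meaningful order, and the index should show a clear negative association with eGFR in the held-out group.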